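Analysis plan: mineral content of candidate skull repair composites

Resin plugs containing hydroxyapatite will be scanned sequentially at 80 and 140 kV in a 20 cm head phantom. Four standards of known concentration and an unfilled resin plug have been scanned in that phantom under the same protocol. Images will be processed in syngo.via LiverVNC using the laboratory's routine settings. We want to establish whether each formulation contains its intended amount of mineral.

We considered whether the software's default iodine beam-hardening correction could distort these measurements. It treats the entered ratio as a head-sized value and shifts it for larger objects by more than calcium requires. In an abdomen, that costs roughly a fifth of the calcium in sequential scans and can drive split-filter output to either extreme. Predicting such errors requires measuring the size trend, which can run in opposite directions for the two techniques.

Here, both specimens and standards are scanned sequentially at head size, so there is essentially no size adjustment to get wrong. Routine processing will stand, and no second phantom is needed.

We will enter the slope of the standards' 80 kV values against their 140 kV values, use fat and resin as basis materials, and fit enhancement against known concentration. The usual quality check will compare subtracted standards with the unfilled plug. Each specimen's mean enhancement will then be converted to mg/ml. For every formulation, we will report the mean difference from target with its 95% confidence interval.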